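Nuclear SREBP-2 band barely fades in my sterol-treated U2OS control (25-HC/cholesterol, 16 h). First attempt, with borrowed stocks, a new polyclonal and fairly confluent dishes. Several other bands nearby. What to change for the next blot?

First make sure you're following the right band. With a new polyclonal and several neighbours, one that barely fades could easily be nonspecific. Next likeliest is that dense cells in full serum had little nuclear SREBP-2 to lose, followed by poor stocks. One experiment can separate these.

1. Seed for 50 to 60% confluence at treatment, and use 5% lipoprotein-deficient serum to raise the starting signal.
2. Run three conditions in that medium for 16 hours: vehicle, sterols, and 5 µM atorvastatin with 50 µM mevalonate as a positive control. Nuclear SREBP-2 runs at roughly 60 to 70 kDa and should strengthen with statin and nearly vanish with sterols. The precursor is around 125 kDa.
3. Use fresh ethanol stocks to give 1 µg/mL 25-HC and 10 µg/mL cholesterol, matching ethanol throughout. Add a fourth dish with the borrowed stocks for comparison.
4. Check that the antibody recognises the N-terminal part of the protein. A C-terminal antibody cannot see the nuclear form, but can detect the leftover membrane fragment at a similar size, so read the datasheet before plating anything.
5. Harvest quickly on ice with protease inhibitors. Adding 25 µg/mL ALLN to all dishes for the last two hours helps preserve the short-lived nuclear form. Run 20 to 30 µg of nuclear extract on an 8% gel to spread the neighbouring bands, and use a total protein stain for loading, since lamins run close to your band.
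6. Take parallel wells without ALLN for HMGCS1 or LDLR qPCR, which tests the treatment independently of the antibody.

If the transcripts fall but the band stays, the sterols worked and you're probably looking at the wrong band. If only the fresh sterols work, drop the borrowed ones. If neither lowers the transcripts, deplete for 24 hours before treating.

Should the bands remain ambiguous, use SREBF2 siRNA for 48 to 72 hours to see which disappear, or switch to a knockout-validated N-terminal antibody.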